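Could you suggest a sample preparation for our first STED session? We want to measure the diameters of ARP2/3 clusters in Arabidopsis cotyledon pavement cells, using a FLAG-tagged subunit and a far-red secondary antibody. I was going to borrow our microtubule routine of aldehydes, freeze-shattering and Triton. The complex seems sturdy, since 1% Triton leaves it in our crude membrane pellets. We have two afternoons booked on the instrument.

Your priority is keeping the complex in the specimen, since no gain in resolution recovers lost protein. However sturdy it looks in pellets, detergent can remove it after ordinary fixation, presumably because aldehydes secure it too slowly or incompletely. Tether it first with MBS, which joins amines to thiols. I would not gamble the booking on saponin alone, which is unproven here.

1. Make 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9, with 0.05% Triton. Dissolve MBS separately in dry DMSO.
2. Add MBS to 400 µM and immediately soak the cotyledons for 20 minutes at room temperature.
3. Change to the same buffer with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde for an hour.
4. Wash twice, shatter, and allow an hour in PBS with 0.1% Triton, which is now tolerated.
5. Quench with 50 mM glycine, then label FLAG and, to verify antibody entry, actin.

How much MBS saves has not been quantified. Spend your first afternoon comparing crosslinked, aldehyde-only and untagged samples without changing settings, and measure diameters on the second.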